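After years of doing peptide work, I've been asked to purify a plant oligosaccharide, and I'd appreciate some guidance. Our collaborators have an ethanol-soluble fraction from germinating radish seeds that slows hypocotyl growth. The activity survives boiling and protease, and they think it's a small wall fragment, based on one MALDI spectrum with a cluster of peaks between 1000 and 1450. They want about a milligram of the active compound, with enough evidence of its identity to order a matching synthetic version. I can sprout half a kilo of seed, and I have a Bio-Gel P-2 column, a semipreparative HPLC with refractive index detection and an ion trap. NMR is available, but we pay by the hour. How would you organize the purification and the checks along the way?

Let the bioassay lead the purification, because the MALDI cluster may not be the active material. That range fits xyloglucan fragments (sodium adducts at m/z 1085, 1247, 1393 and 1409), but also ordinary hexose oligomers. Radish also contains small growth inhibitors derived from glucosinolates, and hormones could survive both treatments.

Start with their existing fraction. Establish a dilution curve, then pass some through C18 in water. Free oligosaccharides should emerge in water or a little methanol, while many small inhibitors stay bound. Test whether Driselase destroys activity, with boiled enzyme and enzyme-only controls, and whether activity elutes at the expected size on P-2. If these disagree with the sugar idea, follow the activity.

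Check any MALDI peaks 16 above a sodium adduct, or you could order the wrong compound. They may be potassium adducts, but free xyloglucan fragments can also be oxidized in germinating seeds, at least when xylosidase is lacking. Whether that happens in radish is uncertain, so run negative-mode LC-MS/MS on the ion trap, which avoids the metal ambiguity. For a 1085/1101 pair, the unmodified sugar gives 1061 and the oxidized one 1077. A cross-ring loss of 136 instead of 120 places the extra oxygen on the reducing-end residue. If you find it, assay the forms separately and process an unmodified standard to check for oxidation during handling.

Next, pilot 50 g of seed using their extraction, since half a kilo may not yield a milligram. After C18, remove salts and simple sugars on graphitized carbon, eluting with 25 to 50% acetonitrile, then with 0.05% TFA added to recover acidic sugars. Run P-2 in water, loading at most 2% of the bed volume, or in 50 mM ammonium acetate if the compound is acidic. Finish on an amide column at around 60 to 65% acetonitrile, isocratically because refractive index detection cannot follow gradients. Unlike peptides, one pure reducing sugar can give two peaks, as its anomers separate.

At every step, check fractions on the ion trap and assay them in seed equivalents against process blanks and an osmotic control. Use several dilutions, since oligosaccharide responses can be bell-shaped, and recombine fractions if activity disappears.

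Before paying for NMR, get multistage MS and send about 100 µg for monosaccharide and linkage analysis. Exchange the rest into D2O and buy a short proton spectrum first. A known compound may be identifiable from published shifts, while a new one needs COSY, TOCSY, HSQC and HMBC, ideally on 0.5 to 1 mg with a cryoprobe. You get the sample back. Check commercial oligosaccharides before commissioning synthesis, and regard matching retention, spectra and potency as the final proof.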